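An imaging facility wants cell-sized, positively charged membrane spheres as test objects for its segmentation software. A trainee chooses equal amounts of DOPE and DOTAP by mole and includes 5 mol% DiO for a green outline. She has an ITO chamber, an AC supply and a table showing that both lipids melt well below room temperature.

**1. At what temperature should she grow the spheres?**
She should apply the field for three hours at 3 ± 1 °C. Imaging afterward can be done at room temperature.

**2. Why is the melting table insufficient?**
It establishes fluidity, but the whole film must also be lamellar. So much DiO promotes bridges between bilayers from roughly 20 °C, and these are thought to block swelling.

**3. Could plasma treatment and more voltage replace cooling?**
No. She should expect only occasional multivesicular objects and essentially no usable spheres.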